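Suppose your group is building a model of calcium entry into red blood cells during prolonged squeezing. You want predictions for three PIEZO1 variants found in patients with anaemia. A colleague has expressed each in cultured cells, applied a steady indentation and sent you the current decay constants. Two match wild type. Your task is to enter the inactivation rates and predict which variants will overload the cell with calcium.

Those constants could make harmful variants look harmless in your model. An indented cell relaxes, so the current probably falls partly through deactivation, even when inactivation is badly impaired. Get cell-attached pressure-clamp data for all three, especially the two apparent normals. Measure peak over remaining current after 500 ms of near-saturating suction, then test how much a conditioning pulse suppresses a second response. Assign wild-type inactivation only if both match wild type. Laboratories find differing gaps between these assays, so check yours before trusting the calcium predictions.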